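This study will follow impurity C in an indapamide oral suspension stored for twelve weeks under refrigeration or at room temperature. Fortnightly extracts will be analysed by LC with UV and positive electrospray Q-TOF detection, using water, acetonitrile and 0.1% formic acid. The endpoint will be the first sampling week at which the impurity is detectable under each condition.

Chromatograms will be extracted at both m/z 147.0917 and 149.1073 (±0.003 Da). Impurity C may appear predominantly at the former, so relying on the latter, its calculated [M+H]⁺, could delay or prevent detection. A freshly prepared standard will determine the reporting ion, which must follow its main UV peak. If both qualify, reproducible signal-to-noise in spiked suspension will decide. Because the protonated aminoindole degradant shares 147.0917, a sampling week will count as positive only when the peak elutes at the retention time of the impurity C standard.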